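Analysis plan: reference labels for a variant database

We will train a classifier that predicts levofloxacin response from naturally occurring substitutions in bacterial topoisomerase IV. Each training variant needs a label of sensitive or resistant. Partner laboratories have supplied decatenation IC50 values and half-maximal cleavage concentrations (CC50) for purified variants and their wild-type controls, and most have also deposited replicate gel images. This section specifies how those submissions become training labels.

Labels will depend on the amount of drug-induced cleavage as well as potency. A resistant variant may retain its IC50 and show a reduced CC50 while forming very few cleavage complexes. Labelling by concentrations alone would teach the classifier that such substitutions are harmless.

We will requantify linear DNA as a percentage of input, accepting only saturating titrations with matched enzyme and DNA and adequate drug-free activity. Curves will not be rescaled to their own maxima. Each will be fitted to cleavage = baseline + A × c^h / (CC50^h + c^h), with concentration c, Hill slope h and an enzyme-specific baseline. The ratio of net maxima, A(variant)/A(wild type), will carry a replicate-based interval.

"Sensitive" requires preserved A and potency. Markedly reduced A or raised CC50 will be labelled biochemically resistant, although CC50 will be disregarded for nearly flat curves. Modest losses will be labelled partial. Because no cutoff is validated, we will repeat training with alternative boundaries.

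Submissions with normal midpoints but no recoverable plateau will be marked "potency retained, undetermined" and excluded from training.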